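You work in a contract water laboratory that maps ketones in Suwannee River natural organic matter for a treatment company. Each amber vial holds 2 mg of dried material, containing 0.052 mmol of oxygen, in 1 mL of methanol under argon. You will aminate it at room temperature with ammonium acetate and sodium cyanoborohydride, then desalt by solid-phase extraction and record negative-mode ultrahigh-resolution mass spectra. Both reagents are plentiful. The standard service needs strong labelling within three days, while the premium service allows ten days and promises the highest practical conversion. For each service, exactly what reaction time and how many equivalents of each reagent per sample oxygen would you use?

We should first turn equivalents into concentrations. One equivalent per oxygen is 52 mM in this vial, which means 4.0 mg of ammonium acetate or 3.3 mg of sodium cyanoborohydride. Most of that oxygen sits in carboxyl, hydroxyl and ether groups. If ketones account for roughly a tenth, even one equivalent is already a large excess.

The two reagents do different jobs, however. Ammonium drives an unfavourable imine equilibrium, helps amination outrun reduction to alcohols, and discourages the new amines from reacting with a second ketone. We therefore want plenty, and 15 equivalents gives about 0.8 M while staying soluble. It also swamps the sample's own acids, so we need no separate pH adjustment. Extra hydride cannot supply more imine, and it raises the risk of alcohols and cyanide adducts. Two equivalents leaves ample reserve for quinones and slow decomposition.

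Would the longer incubation actually buy anything? Accessible aliphatic ketones should largely react within two days, but aryl and hindered ketones can take much longer at room temperature. Since ammonium is already near its practical limit, time is our useful remaining variable. Argon and amber glass limit oxidation and photochemistry, and methyl ester formation should be slow in this buffered mixture. We just need to reserve time for extraction and measurement within each deadline.

Desalting should cope with these reagent loads, and the products' carboxyl groups should keep most of them visible in negative mode. Acidifying for extraction does, however, release hydrogen cyanide.

For standard service, we use 60 hours; for premium, 216 hours. Both get 15 equivalents of ammonium acetate (60 mg) and 2 equivalents of sodium cyanoborohydride (6.5 mg) per sample oxygen. We acidify and extract in a fume hood. I am fairly confident of strong standard labelling, but less sure how much premium adds.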